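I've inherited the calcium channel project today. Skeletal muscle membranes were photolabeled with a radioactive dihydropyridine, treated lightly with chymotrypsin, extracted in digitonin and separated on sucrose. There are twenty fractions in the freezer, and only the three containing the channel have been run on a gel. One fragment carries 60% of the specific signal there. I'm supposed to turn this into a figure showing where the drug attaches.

Sixty percent of what, though? My denominator covers only pieces that stayed together in detergent. A labeled domain could have dropped off with barely any movement of the peak. If departed pieces hold a fraction f of the channel's label, the real share is 60% × (1 − f). Were f one half, I'd be reporting double the true value.

To get f, I need gels of all twenty fractions plus the pellet, read for stain and radioactivity, alongside matched undigested and excess-competitor gradients. Any band the competitor suppresses goes for mass spectrometry. I mustn't dismiss slow bands as contaminants or accept them just because they compete, since channel pieces and unrelated drug-binding proteins can travel together.

Then I'll total each confirmed fragment's competable signal over the gradient, scaled for aliquot size, and compare recovery with undigested channel. I also want a lane of purified channel, labeled and digested but never spun. Extra bands there would hint at loss, allowing that purification may alter labeling or cutting.

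Perhaps nothing came off. Until I know, the caption says "share of label recovered in the peak."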